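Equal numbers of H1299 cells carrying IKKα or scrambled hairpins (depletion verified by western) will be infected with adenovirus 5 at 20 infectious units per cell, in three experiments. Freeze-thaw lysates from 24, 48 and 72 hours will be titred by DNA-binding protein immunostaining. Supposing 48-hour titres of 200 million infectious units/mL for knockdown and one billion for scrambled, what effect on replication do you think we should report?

DNA-binding protein staining counts indicator cells in which virus from the lysate has entered and begun early gene expression, so it measures infectious particles. Leftover inoculum could give the same signal, but at roughly a million cells per mL, the entire input would be only 20 million units/mL. That is a tenth of the lower titre, and subtracting it would slightly widen the gap.

Fewer or sicker producer cells could also lower the yield. If IKKα had no effect on infection, however, cell number would have to differ fivefold, which is more than two doublings. The cultures start equal, 20 infectious units per cell should infect nearly all of them, and adenovirus soon halts cell division. A growth difference therefore has little time to act and would leave the titres fairly close. Poor health sufficient to cut output by 80% would probably be obvious in the cultures, and nothing described suggests it.

The result should be reported as an approximately fivefold reduction in infectious adenovirus yield at 48 hours after IKKα knockdown (80%, or 0.7 log10), consistent with IKKα supporting productive replication. The 24- and 72-hour titres will show whether this is a delay or a sustained deficit, although yield alone does not identify the affected step.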